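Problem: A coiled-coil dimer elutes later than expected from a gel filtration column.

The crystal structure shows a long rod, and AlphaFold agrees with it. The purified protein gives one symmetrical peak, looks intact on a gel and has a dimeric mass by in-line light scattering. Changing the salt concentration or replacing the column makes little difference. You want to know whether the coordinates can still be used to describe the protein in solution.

Possible cause: Each chain may turn back on itself, producing a stubby dimer four helices thick. Light scattering would report the same mass. Because helices can pack in several ways at similar energy, crystallisation and prediction may both favour a form that is scarce in solution.

Test: Elution position cannot settle this, so measure the dimensions by small-angle X-ray scattering coupled to size exclusion (SEC-SAXS). Use wild-type protein at a concentration giving one species.

Calculate the distance distribution, P(r), and compare its endpoint with the crystal length, allowing for unresolved residues. An unbroken helix covers about 1.5 Å per residue.

Next, plot ln[qI(q)] against q², where I is intensity and q = 4π sin(θ)/λ. The straight region with qRc under about 1.3 has slope −Rc²/2. Expect a cross-sectional radius, Rc, near 8–9 Å from two helices or 10–14 Å from four. These empirical ranges do not hold for mixtures or globular proteins.

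Remedy: If length is halved and the radius indicates four helices, rebuild the dimer as hairpins. Accept it only if it fits the entire curve and matches mass, length and thickness.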